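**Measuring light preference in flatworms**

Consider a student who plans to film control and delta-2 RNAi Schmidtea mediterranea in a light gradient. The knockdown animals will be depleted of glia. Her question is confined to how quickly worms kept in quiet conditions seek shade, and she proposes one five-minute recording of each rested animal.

Her question covers only resting behavior, and that settles the design. A rested assay misleads when it is used to judge the overall phototaxis of these knockdowns, since most of their impairment emerges after 20 minutes of shaking under direct light. Here, however, the resting state is the very thing being described.

She should start each worm centrally, record its position every minute, and compare the groups directly, retaining any that never reach shade. Knockdowns should arrive in two to three minutes, a little after controls. She should proceed with her single recording.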